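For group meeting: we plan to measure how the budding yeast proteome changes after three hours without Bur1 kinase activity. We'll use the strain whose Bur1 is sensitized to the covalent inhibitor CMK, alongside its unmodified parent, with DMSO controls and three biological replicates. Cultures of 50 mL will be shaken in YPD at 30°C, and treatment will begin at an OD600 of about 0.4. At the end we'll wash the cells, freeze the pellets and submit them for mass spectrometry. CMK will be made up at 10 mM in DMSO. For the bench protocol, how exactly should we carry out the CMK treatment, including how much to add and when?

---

Your proteome will only mean three hours without Bur1 if the kinase stays inhibited throughout. Covalent binding makes a single dose seem sufficient, but it only disables the molecules that have already reacted. The cells keep making Bur1, and each new molecule needs fresh inhibitor.

Will enough remain? CMK is a chloromethyl ketone, an electrophile that can be consumed by nucleophiles in rich medium and by the cells themselves. Three hours in YPD at 30°C, starting at an OD600 of 0.4, gives time for both drug loss and new kinase synthesis. I don't know its lifetime under these conditions, and some labs see inhibition fade in liquid culture while others don't, but partial recovery is a credible risk. Neither DMSO nor the parent strain would reveal it, and you could get a reproducible proteome from cells that were already recovering.

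Off-target effects are less troubling because the treated parent measures them, and matched DMSO covers the solvent. Untreated cultures should reach an OD600 of only about 1.6, so serious nutrient exhaustion is unlikely. A much larger initial dose would increase off-target exposure without guaranteeing late inhibition, which favors replenishment.

I would add 100 µL of the 10 mM stock to each 50 mL culture at time zero, giving 20 µM, then add another 100 µL at 60 and 120 minutes and harvest at 180 minutes. Pipette it from a freshly thawed aliquot directly into the swirling culture. Treat the parent identically, and give the vehicle cultures DMSO on the same schedule, reaching 0.6% in total. Wash cold and freeze promptly.

The dose and interval are my best estimates, so run one pilot before committing the replicates. Blot a Bur1-dependent phosphorylation, such as that of the Spt5 C-terminal repeats, just before each addition and at harvest, and shorten the interval if the signal returns.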